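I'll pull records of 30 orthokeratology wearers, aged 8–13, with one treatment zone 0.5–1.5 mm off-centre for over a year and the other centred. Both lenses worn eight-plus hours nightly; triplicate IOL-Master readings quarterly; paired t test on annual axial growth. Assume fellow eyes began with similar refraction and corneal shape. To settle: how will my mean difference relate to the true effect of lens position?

Let's write each child's difference as growth in the off-centre eye minus growth in the centred eye. Age, genetics, outdoor time and near work are shared, so they cancel, and wear time is similar too.

We didn't randomise position, so could the off-centre eye have been destined to grow differently? The main routes would be different starting myopia or corneal shape, and we've assumed both are similar. What remains, such as lid tension, would have to favour decentration and independently alter growth by several hundredths of a millimetre a year. We have little reason to expect that between otherwise matched fellow eyes.

Then we look at the measurement. The IOL-Master measures from the corneal surface, and orthokeratology thins the central epithelium by roughly 10 to 20 µm. An off-centre lens may thin it less along the measurement axis, making that eye appear to grow slightly more from a pre-fitting baseline. The difference is probably only a few micrometres, small against an effect of 0.05 to 0.1 mm a year. Starting from a visit after reshaping has stabilised largely removes it.

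So our mean difference should be an approximately unbiased estimate of the effect of lens position, with the paired confidence interval describing its uncertainty. It applies to sustained decentration of 0.5 to 1.5 mm in children like these. If the off-centre eyes grow less, as altered retinal defocus makes plausible, we can reasonably attribute that to position.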